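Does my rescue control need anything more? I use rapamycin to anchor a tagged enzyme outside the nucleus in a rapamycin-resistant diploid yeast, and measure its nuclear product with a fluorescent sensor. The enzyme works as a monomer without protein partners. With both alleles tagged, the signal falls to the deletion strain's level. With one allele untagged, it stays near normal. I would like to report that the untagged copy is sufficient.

Most people would first compare each strain with its vehicle control and read the preserved signal as rescue, and that is right here. Removing a tagged pool can disable the untagged pool when both belong to multivalent assemblies, as junctional scaffolds do. Your enzyme works alone, so there is no shared complex to pull apart.

Subtract background, divide treated by vehicle signal for each independent culture, and compare strains. Confirm that the tagged enzyme leaves the nucleus in both, include a drug-treated untagged strain, and report that one copy suffices under these conditions.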